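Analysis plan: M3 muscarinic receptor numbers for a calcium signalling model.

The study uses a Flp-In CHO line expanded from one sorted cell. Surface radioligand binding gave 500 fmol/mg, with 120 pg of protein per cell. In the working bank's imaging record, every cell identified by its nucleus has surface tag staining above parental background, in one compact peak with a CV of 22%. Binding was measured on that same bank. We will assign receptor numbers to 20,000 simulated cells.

The conventional approach places one narrow distribution around the bulk mean, and its weakness is that binding cannot reveal how receptors are divided among cells. This matters in uncloned pools that have never been stained, where targeted integration and drug selection can leave both receptor-negative and very bright cells. Such material calls for broad mixture scenarios. Our line, however, has a documented single compact positive peak, and counting by nuclei would have exposed any unstained cells. We will therefore follow the conventional approach.

The population mean will be M = 0.602 × 500 × 120, or approximately 36,100 surface receptors per cell. The imaging and binding measurements refer to the same compartment, so the imaging CV will set the width.

Counts will be sampled from one lognormal distribution, with log-scale variance σ² = ln(1 + 0.22²) and log-scale mean μ = ln(M) − σ²/2. No zero-receptor component will be included. The simulated population will be accepted once its mean agrees with M and its spread and upper tail agree with the scaled imaging record.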